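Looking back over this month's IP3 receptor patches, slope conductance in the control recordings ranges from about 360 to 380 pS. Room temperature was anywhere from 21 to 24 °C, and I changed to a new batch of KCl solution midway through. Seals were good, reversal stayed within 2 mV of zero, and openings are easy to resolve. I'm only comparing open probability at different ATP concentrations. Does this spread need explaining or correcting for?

No, that spread needs neither explaining nor correcting. It is only about 3% either side of 370 pS, which is ordinary variation between patches. Conductance typically rises by roughly 2 to 3% per degree, so your temperature range could cover it alone, and a slight difference between KCl batches could contribute too. With good seals, stable reversal and clearly resolved openings, it will have essentially no effect on your open probability estimates.

For the ATP comparison, I would carry on with these habits:

- Set the half-amplitude threshold from each patch's own open level, which automatically takes care of small conductance differences. Keep the voltage and filtering the same throughout.
- Hold free calcium and IP3 constant across ATP concentrations. ATP chelates calcium and magnesium, so calculate the free concentrations for each solution and check the pH after adding it.
- Interleave ATP concentrations across days and note the temperature, since gating can be more sensitive to temperature than conductance is. If you happened to record one concentration entirely before the KCl change and another entirely after, add a few overlapping recordings.
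- Treat each patch as one replicate, and record long enough to be confident of the channel count, particularly at low open probability.

Keep all of these recordings in the analysis. In the methods, it is enough to give the mean control conductance with its standard deviation and state that recordings were made at 21 to 24 °C.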